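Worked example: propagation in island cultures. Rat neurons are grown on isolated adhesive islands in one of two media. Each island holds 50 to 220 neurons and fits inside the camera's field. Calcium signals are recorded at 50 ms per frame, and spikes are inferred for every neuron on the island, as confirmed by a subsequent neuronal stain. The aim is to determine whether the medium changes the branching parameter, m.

Estimates of m from multistep regression become too low when two conditions coincide: only a fixed subset of the network is observed, and its spikes are summed into slow frames. Recordings from intact brains usually meet both, and should then be compared at a common, sufficiently large neuron count.

Here the frames are slow, but each island is a complete network and all its neurons are recorded. An island of 50 cells is fully sampled. Discarding cells to equalise counts would introduce the fixed subset that causes the trouble, so use them all.

Sum each island's spikes per frame to obtain A(t). Regress A(t+k) on A(t) for each lag k, and fit the slopes with r_k = b·m^k. Use the same lag range throughout, spanning several autocorrelation times, τ = −Δt/ln(m), with Δt = 50 ms. Apply the usual stationarity checks against an exponential with an offset and a straight line, and confirm that shuffling time flattens the slopes to about zero. Then compare the media, taking one value of m from each island.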